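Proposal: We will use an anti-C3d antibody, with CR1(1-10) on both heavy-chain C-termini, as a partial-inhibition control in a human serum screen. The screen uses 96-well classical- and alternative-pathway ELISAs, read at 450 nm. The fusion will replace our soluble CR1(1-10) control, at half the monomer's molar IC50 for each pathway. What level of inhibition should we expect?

Review: Halving the dose assumes that two joined units work as two free ones would. Where targets are crowded together, however, one unit's binding holds its partner beside the next target, and the pair can be far more effective than their number suggests. The benefit depends on what each assay offers them to bind.

Alternative-pathway convertases form on clustered C3b, which the paired CR1 units can probably bridge. Your control would then suppress much more than half of that signal, and useful hits would look feeble beside it.

Expect this format to be about 6 to 12 times as potent as the monomer in the alternative pathway, but only about twice as potent in the classical pathway. The proposed dose should therefore give roughly half inhibition on classical plates, while being three to six times the IC50 on alternative plates. Please specify two doses. Keep the classical one, and start the other near one ninth of the monomer's IC50. Confirm each by titrating both proteins on one plate at the same serum dilution.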